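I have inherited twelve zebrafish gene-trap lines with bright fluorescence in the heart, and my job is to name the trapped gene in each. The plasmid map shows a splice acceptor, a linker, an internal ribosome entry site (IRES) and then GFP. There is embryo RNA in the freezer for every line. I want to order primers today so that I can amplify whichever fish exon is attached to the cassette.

Which sequence can I count on being in the message? Only GFP. Splicing could skip the designed acceptor for a cryptic one just before GFP, discarding the linker, the IRES and any primer sites there, while the hearts still glow. For 5' RACE, I will therefore place antisense primers 200–300 bases into GFP for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. I will sequence even the short products, reading upstream until cassette gives way to fish sequence. Evidence for such skipping is narrow, so my own junctions must decide.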